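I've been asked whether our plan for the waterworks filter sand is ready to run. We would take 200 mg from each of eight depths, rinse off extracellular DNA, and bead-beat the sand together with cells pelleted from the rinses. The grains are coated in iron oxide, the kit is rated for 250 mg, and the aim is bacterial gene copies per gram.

The load is within specification, but the DNA will be released straight onto a large foreign surface. Particles may hold on to it, or protect cells from breakage, so including them can subtract more than their attached cells add. That can happen in sediment at ordinary loads, although in soil and compost the solids can be worth keeping.

For coated sand I have only a suspicion, especially as labs report mixed results. If it applies, we would undercount and credit the filter with too few bacteria. Yet much of the biofilm may stay on the grains, so I can't simply discard them.

I'll ask for a pilot first. Replicates get about 10^7 each of distinguishable gram-positive and gram-negative cells and stand for 15 minutes. After washing, I'll settle the sand at 500×g for 10 minutes and collect cells from the supernatant at 10,000×g for 30. With buffers held constant, I'll extract cells, sand and both combined, checking inhibition by dilution. I'll compare native 16S yields too, since fresh spikes probably detach more easily than biofilm. If combining gives less than cells alone, we'll lyse the sand separately or omit it.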